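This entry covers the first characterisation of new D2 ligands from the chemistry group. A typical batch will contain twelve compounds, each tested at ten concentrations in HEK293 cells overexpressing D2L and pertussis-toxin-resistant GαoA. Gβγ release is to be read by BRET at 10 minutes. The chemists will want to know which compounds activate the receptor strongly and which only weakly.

1. Plan for near-full curves with widely differing potencies. Very weak agonists can match dopamine's maximum here. Receptor reserve from efficient coupling is the favoured explanation, with higher intrinsic efficacy at GαoA a less likely alternative.

2. Include dopamine and aripiprazole, each up to about 10 µM. Different labs get different results, and this weak partial agonist shows how our cells behave.

3. Measure arrestin recruitment in parallel, also at 10 minutes, because its maxima span roughly a tenfold range. Transfect 0.25 µg D2L-NLuc, 2 µg GRK2 and 5.5 µg YFP-β-arrestin2 per 10 cm dish. The extra GRK2 can roughly triple the signal.

4. Make no bias claims from heights alone. An ordinary partial agonist can be full at GαoA and low in the arrestin assay.

5. Let the control decide the report. When aripiprazole stays clearly below dopamine at GαoA, use submaximal plateaus, remembering that stronger partial agonists can still reach the top. Otherwise, send the chemists the arrestin ranking.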